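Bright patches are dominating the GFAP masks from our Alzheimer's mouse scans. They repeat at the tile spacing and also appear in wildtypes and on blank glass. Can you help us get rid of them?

This is almost certainly uneven illumination or shading in the light path, repeated in every tile. Flat-field correction should fix it, usually without rescanning.

- Make a reference by imaging a uniform fluorescent slide or dye film with the same objective, filters and zoom. Take the median of about 20 unsaturated fields at different positions. Collect dark frames with the light off at your scan exposure too.
- Subtract the dark image from both the reference and each raw tile. Divide each tile by the corrected reference, normalized to a mean of one, working in 32-bit and separately for each channel. Then stitch.
- If the optics have changed since scanning, use the BaSiC plugin in Fiji to estimate shading from a large set of your own tiles. Enable dark-field estimation to handle an additive pattern.

Test on a wildtype and the blank scan first. If patches survive, suspect added stray light, and subtract a median blank-glass tile from the raw tiles in place of the dark image. Once the grid is gone, choose a new threshold and apply it across the cohort.

If you only have mosaics, check the original microscope files, which often retain the tiles. Rolling-ball subtraction is a last resort because it can also remove real gliosis around plaques. Before scanning again, clean the optics, check lamp alignment, block room light and use 10 to 15% overlap.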